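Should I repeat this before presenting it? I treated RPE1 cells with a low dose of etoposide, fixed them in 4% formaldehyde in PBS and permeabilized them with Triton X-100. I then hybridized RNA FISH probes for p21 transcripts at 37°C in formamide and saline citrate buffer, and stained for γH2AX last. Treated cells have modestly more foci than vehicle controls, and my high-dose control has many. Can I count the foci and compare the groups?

Yes, go ahead. Staining last is a problem when FISH uses methanol:acetic acid, which extracts histones before antibodies can label them. In that case, you would finish both antibody steps on methanol-fixed cells first, because completed staining survives the acid with similar counts, though sometimes less contrast. Labs have had mixed results with that approach, so it needs checking against methanol-only cells.

Your cells were fixed in formaldehyde and never met that acid. Keep your order, apply one threshold to all groups, and compare foci per nucleus across biological replicates as usual.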